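How much does a precise alteration really remove?

Yeast's origin recognition complex binds DNA and hydrolyses ATP. Its Orc4-R267A mutation is meant to stop hydrolysis alone, but under stringent conditions it also abolishes ATP-stimulated DNA binding. Hydrolysis then looks more important than it is.

A tidy deletion of a bacterial gene can prove unobtainable although the gene is dispensable, possibly because it also lowers expression of essential neighbours on the same transcript. Each alteration risks making its target answer for damage done elsewhere.

**Exercise**

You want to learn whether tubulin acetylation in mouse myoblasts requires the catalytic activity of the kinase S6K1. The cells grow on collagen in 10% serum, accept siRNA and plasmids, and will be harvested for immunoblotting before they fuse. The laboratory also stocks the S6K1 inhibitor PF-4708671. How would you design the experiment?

**Solution**

The task requires removing one function while preserving others that depend on the same molecule, and such functions often fail together. The inhibitor corresponds to the mutation or deletion, catalysis to its target, and any non-catalytic work of S6K1 to DNA binding or the neighbouring genes. Losing that work would exaggerate the need for catalysis. Since a drug leaves the gene intact, however, the thing to inspect is the protein's state.

PF-4708671 is known to leave S6K1 inactive but hyperphosphorylated at Thr389, whereas stress leaves it inactive and dephosphorylated. It is no stress mimic, and may disturb non-catalytic functions. It lowers tubulin acetylation in a prostate cancer line, possibly by depleting dephosphorylated S6K1. In myoblasts this is only a suspicion.

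Run a three-hour dose series including 10 µM, with vehicle and a separate stress condition. Measure phospho-S6, phospho-Thr389 and acetylated tubulin against their totals, judging inhibition by phospho-S6. Then deplete S6K1 and compare rescue by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic forms. If depletion lowers acetylation and kinase-dead protein restores it, catalysis is dispensable.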